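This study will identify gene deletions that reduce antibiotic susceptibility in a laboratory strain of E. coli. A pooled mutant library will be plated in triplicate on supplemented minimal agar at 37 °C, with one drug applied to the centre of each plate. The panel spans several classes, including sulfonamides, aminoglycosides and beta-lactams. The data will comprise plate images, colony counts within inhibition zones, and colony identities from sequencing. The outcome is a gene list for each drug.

Resistant mutants within a zone can become visible long after the lawn, and the delay depends on the drug. Under sulfonamides it can approach a week. A common 48-hour reading would therefore risk false negatives for that class, however good the library coverage or replicate agreement.

**Endpoints.** All plates will be imaged at 48 hours, when familiar non-sulfonamide drugs will be scored. Sulfonamides will be scored on day seven, and their empty zones will be coded as inconclusive until then. Unfamiliar drugs will be followed for at least a week and scored where the library's excess over controls plateaus.

**Controls.** Parent-only plates will be incubated for matching periods to measure background.

**Gene calls.** Up to 48 colonies per plate will be sequenced, with two separate colonies required per gene. Each candidate will be mixed 1:500 with its parent and reassayed for the same duration. Recovery in at least three of four zone colonies will confirm it.

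**Limits.** The seven-day endpoint rests on one species and medium, so daily images will check it. Zones still empty then will be reported only as no resistance detected.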